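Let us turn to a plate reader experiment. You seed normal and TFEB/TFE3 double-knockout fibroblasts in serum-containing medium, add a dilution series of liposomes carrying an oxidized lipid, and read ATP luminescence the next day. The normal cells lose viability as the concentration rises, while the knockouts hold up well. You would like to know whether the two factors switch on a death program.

The standard move is to compare half-maximal concentrations, but those describe what you put in the well. A cell that never swallows the lipid will also survive. These knockouts can take up less even when well fed, accumulating less dextran and no measurable extra cholesterol from liposomes. Laboratories differ on this, so test your own cells.

Measure uptake first. Across several doses and early times, wash sister wells and quantify the lipid by mass spectrometry. Subtract vehicle content from treated content, each per milligram of protein. That is the load.

Now comes the step that matters most. Give each line whatever concentration produces the same load, keeping duration fixed and checking that the extra vehicle is harmless. Remeasure load in that experiment, and plot viability against it. If both lines fall on one curve, delivery probably explains the protection. If the curves separate, you have support for a role after entry. And if the loads never overlap? Then you cannot tell yet, and you should try another way of getting the lipid in.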